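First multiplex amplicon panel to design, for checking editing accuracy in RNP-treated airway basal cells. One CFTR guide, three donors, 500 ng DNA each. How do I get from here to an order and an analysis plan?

I'd order a vendor-designed panel, such as rhAmpSeq, covering the CFTR target and about 20 to 50 off-target candidates. Nominate these with CRISPOR or Cas-OFFinder, allowing up to four mismatches and prioritizing close matches and coding sites. For preclinical work, add GUIDE-seq or CHANGE-seq hits before ordering. Keep predicted sites even if they were negative in a cell line, since they may still be edited in your basal cells. With fewer than ten sites, individual PCRs are simpler.

Submit hg38 coordinates and request 150 to 250 bp amplicons, with primers at least 30 bp from the cut and clear of common variants. Order unique dual indexes and a separate on-target primer pair.

DNA sets your sensitivity. Quantify by fluorometry and run two 100 ng reactions per donor, if the kit allows, keeping the rest for dropouts and confirmation. Each contains about 30,000 haploid genomes, enough to aim for 0.1 to 0.5% detection. Include matched unedited DNA and a no-template control, and pilot on spare DNA first.

Sequence paired 150 bp reads to about 50,000 per site per library. Use CRISPResso2 in pooled mode, counting indels overlapping the cut and ignoring substitutions, with intended correction scored separately if you used a template. Set calling rules beforehand, for example at least 10,000 reads and editing above 0.2% in both replicates, clearly exceeding the matched control.

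Repeat poorly covered sites individually. Short amplicons miss large deletions, so reserve DNA for on-target ddPCR or long-range PCR.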